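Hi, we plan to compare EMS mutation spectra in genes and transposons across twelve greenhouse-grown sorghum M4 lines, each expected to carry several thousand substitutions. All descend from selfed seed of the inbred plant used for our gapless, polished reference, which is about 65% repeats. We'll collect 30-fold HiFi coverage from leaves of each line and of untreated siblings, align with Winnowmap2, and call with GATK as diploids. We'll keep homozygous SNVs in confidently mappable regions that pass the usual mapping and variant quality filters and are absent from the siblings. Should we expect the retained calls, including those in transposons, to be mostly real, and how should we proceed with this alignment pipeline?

A retained call means that nearly all reads placed at a site agree on a base that differs from both the reference and the untreated siblings. Besides an EMS mutation, that pattern could arise from sequencing error, misplaced reads, a reference error or pre-existing variation.

Sequencing error is a poor candidate. HiFi errors are rare and mostly homopolymer indels, so agreement on one wrong substitution across about 30 reads is very unlikely. Misplacement deserves more attention in a genome that is 65% repeats. However, reads of roughly 15 kb usually span a transposon or include enough distinguishing sequence to place it, and Winnowmap2 is designed for repetitive references. Because the gapless reference comes from the lines' own progenitor, there should be few missing copies whose reads pile onto a paralog. Stray reads would also tend to look heterozygous alongside the correct ones, while long, nearly identical arrays fail the mappability filters.

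Reference errors should be scarce after polishing and would appear in the siblings too. Residual heterozygosity in the progenitor could become fixed in some lines, but inbreeding limits it and sibling subtraction removes much of the remainder. Spontaneous mutations over a few generations should number in the tens at most, against thousands induced. GATK was developed around short reads, but well-covered homozygous SNVs in accurate reads are an easy case, and by M4 most surviving mutations are homozygous.

False calls would have to reach thousands per line to dominate, and none of these routes plausibly approaches that, even within transposons. Filtering will exclude somewhat more transposon than genic sequence, which loses calls without making the retained ones false and is handled by the usual normalization to callable bases of each type.

The retained calls should therefore be overwhelmingly real in both genes and transposons, and the Winnowmap2 and GATK pipeline can be run as planned.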